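A geneticist counting gene copies by PCR would naturally trust a whole number that comes up on every repeat. But a variant under a primer can stop one copy from amplifying at all. The assay then reads one too low, just as neatly, every time.

Someone selecting RNA switches might likewise trust the final pool to hold the best. Yet in capture selection, each RNA must first pair with a tethered strand. Those that fold their docking sequence away are washed out, however well they regulate.

Both methods have an entry requirement that certain sequences keep failing, so repetition confirms the omission.

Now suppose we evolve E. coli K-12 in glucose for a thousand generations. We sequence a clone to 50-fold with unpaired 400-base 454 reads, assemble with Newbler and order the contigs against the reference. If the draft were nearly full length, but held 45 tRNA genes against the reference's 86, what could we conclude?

Our entry requirement is getting into a placed contig. Repeats longer than a read obstruct that, as the variant obstructs the primer, and tRNA genes are concentrated in repeats. The count will run low, inviting a false story of evolutionary streamlining.

Don't borrow the geneticist's error of one copy, though. Here, tandem arrays that break contigs tend to disappear entirely, without leaving one of each gene, and most tRNAs in rRNA operons disappear too. Ordinary K-12 yields about 46, and extra coverage doesn't help. So 45 is no evidence of deletion. Align the draft to the reference, expect losses at repeat breaks, and investigate only isolated tRNAs missing from unique sequence.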